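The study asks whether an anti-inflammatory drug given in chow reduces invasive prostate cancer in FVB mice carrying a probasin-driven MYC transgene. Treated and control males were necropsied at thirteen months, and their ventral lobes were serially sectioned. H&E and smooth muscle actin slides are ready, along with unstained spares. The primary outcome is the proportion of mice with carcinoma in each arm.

A mouse will count as having carcinoma only if glands infiltrate stroma or fat and show no keratin 5-positive basal cells on two spare levels, with benign glands confirming that staining worked. Actin will serve to locate candidates, because pre-invasive cribriform lesions frequently lack muscle yet retain basal cells, and counting them could obscure a drug effect. Small stromal outgrowths from these lesions will form a separate outcome, apparent microinvasion, with basal status noted. Prominent nucleoli will not be required, as atypia is weaker at this stage than in intraepithelial neoplasia.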